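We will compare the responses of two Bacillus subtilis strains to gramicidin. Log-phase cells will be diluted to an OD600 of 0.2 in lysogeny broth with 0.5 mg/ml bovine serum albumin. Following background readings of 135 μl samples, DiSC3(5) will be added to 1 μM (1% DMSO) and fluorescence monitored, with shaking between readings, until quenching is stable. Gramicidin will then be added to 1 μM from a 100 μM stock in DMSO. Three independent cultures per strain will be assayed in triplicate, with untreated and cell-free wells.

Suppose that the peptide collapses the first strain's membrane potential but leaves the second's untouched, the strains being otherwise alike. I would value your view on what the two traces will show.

The DiSC3(5) method depends on a cationic dye reaching a polarised membrane, accumulating in the cells and quenching there, then being released when the potential falls. Log-phase Bacillus subtilis suits it well. There is no outer membrane to exclude dye or gramicidin, broth and shaking keep the cells energised, and the medium supplies the monovalent cations that gramicidin conducts. Albumin limits dye adsorption to the plate, and an OD600 of 0.2 with 1 μM dye is a reasonable balance for visible quenching.

The solvent deserves consideration, because adding gramicidin raises DMSO from 1% to about 2%. To mislead, that step would have to depolarise the cells or change the dye's brightness by an amount comparable to full release. Such a concentration is well tolerated over minutes, and any optical or dilution effect should be small and shared by both strains. Cell-free wells receiving the same addition would reveal an optical effect, and giving the untreated wells matching DMSO would cover the cellular one.

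Both traces should therefore start at low background, jump when dye is added, and decline over several minutes to similar quenched plateaus. After gramicidin, the first strain's fluorescence should rise sharply within a few minutes and level off towards the cell-free value, though not necessarily reaching it. The second strain should remain quenched and follow its untreated control, with at most a small addition artefact or slow drift.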